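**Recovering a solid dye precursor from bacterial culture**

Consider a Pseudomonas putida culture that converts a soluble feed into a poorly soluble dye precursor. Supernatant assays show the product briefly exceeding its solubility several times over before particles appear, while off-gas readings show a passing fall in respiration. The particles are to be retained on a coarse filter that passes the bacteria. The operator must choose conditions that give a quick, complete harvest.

Begin by allowing spontaneous nucleation, and filter the broth as soon as the run ends. Although seeding usually improves crystallization, it can backfire in a live culture. For feruloyltyramine made by E. coli, seeds can suppress supersaturation but worsen filtration, while neither preventing the respiration dip nor increasing titer. Support for this is limited, and some products clog even unseeded, so each must be tested separately. Reserve seeding for cases where the unseeded process fails, and assess it against an unseeded control by filtration time and recovered mass.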